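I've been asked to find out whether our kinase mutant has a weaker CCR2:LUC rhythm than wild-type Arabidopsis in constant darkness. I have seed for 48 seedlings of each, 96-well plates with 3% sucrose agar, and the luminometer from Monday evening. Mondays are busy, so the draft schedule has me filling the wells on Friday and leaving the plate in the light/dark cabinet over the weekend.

That weekend worries me. Three cycles in wells could flatten even wild-type traces, push peaks about three hours later and leave roughly a quarter unfittable. Those sizes come from one laboratory, so I'd need same-age controls with and without the wait to know ours. I'll instead transfer both genotypes late on Monday, at six days old, and record from that dusk. Dropping unfitted seedlings would flatter the weaker genotype, so I'll give each a relative amplitude error of 1, the weak end of the scale, average over all seedlings and list failure percentages alongside.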